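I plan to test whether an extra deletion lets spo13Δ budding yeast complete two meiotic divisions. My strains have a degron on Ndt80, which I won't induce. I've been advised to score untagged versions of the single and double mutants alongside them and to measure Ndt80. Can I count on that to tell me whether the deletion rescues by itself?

Yes. The untagged pair answers that question however the tag acts. You need it because the uninduced degron leaves about a tenth of the usual Ndt80, even without TIR1, and restores division two in roughly half of spo13Δ cells while barely affecting wild type.

Run the four strains together, and blot matched stages with anti-Ndt80. The blot shows the drop in protein, while the division counts assign the rescue. Credit the deletion alone if the untagged double mutant is rescued. If it helps only alongside the tag, report a joint effect.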